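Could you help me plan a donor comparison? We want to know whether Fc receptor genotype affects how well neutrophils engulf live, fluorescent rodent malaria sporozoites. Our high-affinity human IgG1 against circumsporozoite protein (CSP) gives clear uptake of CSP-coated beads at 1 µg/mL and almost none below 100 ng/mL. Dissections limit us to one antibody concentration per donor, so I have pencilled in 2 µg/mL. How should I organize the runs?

Settle the dose before booking donors. Beads can greatly understate potency, and a few ng/mL of a strong CSP antibody can drive robust sporozoite uptake. At 2 µg/mL, saturation could hide genotype differences, and direct killing could distort the readout.

Spend your first dissection testing 125, 25, 5, 1, 0.2 and 0.04 ng/mL against a no-antibody control. Evidence for this range is thin, so shift lower if uptake is uniformly high, or extend upward with viability checks if it keeps rising. Then compare genotypes side by side at a dose giving roughly half-maximal uptake.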